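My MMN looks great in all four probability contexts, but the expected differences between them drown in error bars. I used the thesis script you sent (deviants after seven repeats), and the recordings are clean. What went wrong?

Most likely the seven-repeat rule in the script I sent is too strict for your design. It discards most deviants, and the remainder are split four ways. That can leave enough to show an MMN but too few for the much smaller, noisier differences between MMNs.

1. Count the surviving deviants per person and context. Low or very unequal counts would support this, and even 50 to 60 can be marginal, especially if a gentle high-pass leaves drift. Contexts with frequent deviants suffer most, because long runs are rare there.

2. Re-epoch with a minimum of two identical preceding tones for both deviants and standards, aiming for 150 or more deviants per context. The MMN may shrink slightly, but the error bars should tighten. Fix the rule before viewing the contrasts, and report the change. Two may not be optimal for your sequence, so keep seven as a sensitivity analysis. Similar effects with wider intervals under seven would suggest low power.

3. Match run lengths across contexts, or include run length in a single-trial mixed model, since it could otherwise masquerade as a probability effect.

4. Check the error bars themselves. If everyone heard all four contexts, plot confidence intervals on the paired differences, using mean amplitude in one fixed window rather than noisy peaks.

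If counts are healthy and the intervals still include zero, the effect may be too small for your sample. Test a single trend across probabilities if that was your prediction, and next time spend the recording time on the two most extreme contexts.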